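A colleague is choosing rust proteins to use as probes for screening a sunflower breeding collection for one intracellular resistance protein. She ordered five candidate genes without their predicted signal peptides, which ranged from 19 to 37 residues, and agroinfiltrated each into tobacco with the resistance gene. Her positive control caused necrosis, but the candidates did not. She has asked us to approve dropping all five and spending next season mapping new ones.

Keep all five, and retest each as a full-length protein beside its truncated forms before paying for more mapping. Each rejection currently rests on one predicted boundary. A prediction that overshoots by a few residues can remove something needed for stability or recognition. Full-length constructs alone would not settle the matter, because some effectors respond only without their signal peptide.

She should obtain the complete spliced coding sequences and run a second cleavage predictor. Wherever the programs disagree or the peptide exceeds about 30 residues, she should add staggered deletions and any alternative predicted site. For the 37-residue prediction, that means removing 0, 20, 26, 32 and 37 residues. To remove k residues by PCR, place a start codon before nucleotide 3k + 1 and keep the native stop.

Test everything in one vector, with and without the resistance gene, beside the positive control. Reproducible, resistance-dependent necrosis from any version keeps that candidate as a possible probe. How often single constructs mislead is unknown, so all five may still fail. If possible, check those that do in resistant and susceptible sunflower.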